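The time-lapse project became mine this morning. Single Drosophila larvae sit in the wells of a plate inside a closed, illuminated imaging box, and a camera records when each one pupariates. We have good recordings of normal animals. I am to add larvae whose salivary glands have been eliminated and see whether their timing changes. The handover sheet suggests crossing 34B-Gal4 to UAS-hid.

That cross would leave me nothing to film. Like AB1, C147 and T155, 34B is lethal with hid, presumably through expression beyond the glands. I'll use unshocked, GawB-derived hsp70-Gal4, whose constitutive gland expression removes them yet permits pupariation.

The lighting could warm the wells, so I'll measure their temperature and hold 25°C. Reaching 30°C risks inducing hid everywhere. Each well gets fresh yeast paste, kept moist throughout.

Because the evidence is only qualitative, my first plate will test survival and gland loss, using nuclear GFP and controls without hid.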